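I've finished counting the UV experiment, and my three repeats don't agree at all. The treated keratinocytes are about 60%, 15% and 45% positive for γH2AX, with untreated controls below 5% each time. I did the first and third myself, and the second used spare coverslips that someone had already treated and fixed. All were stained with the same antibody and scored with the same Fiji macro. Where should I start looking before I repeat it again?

Start with the history of those spare coverslips. Your own repeats, at 60% and 45%, are reasonably close, and the outlier is the one someone else treated and fixed. Low controls don't clear it, since failed staining also looks negative.

1. Ask about UV dose and recovery time. γH2AX after UV builds over hours, so earlier fixation could explain 15%. So could a different lamp, or a plastic lid or medium left on during UVC exposure.
2. Ask about fixation and storage. Methanol/acetic acid extracts histones, and long storage can weaken phospho-epitopes. Staining a leftover coverslip for total histone beside one of yours will reveal extraction.
3. Compare cell density. The strongest response is in S phase, so confluent or differentiating keratinocytes give fewer positives.
4. Check the raw images and masks. Uniformly dimmer positives suggest staining or exposure differences, while fewer but equally bright ones suggest fewer cycling cells. A macro that counts foci can also miss pan-nuclear staining.

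If the second set was handled differently, exclude it for that documented reason and replace it. Otherwise, keep it and add a repeat.

Next time, match confluence, measure the UV dose, fix at a set time (say 2 hours) in 4% formaldehyde for 10 minutes, and stain promptly. A 20-minute EdU pulse before irradiation will show whether S-phase fraction explains the remaining spread.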